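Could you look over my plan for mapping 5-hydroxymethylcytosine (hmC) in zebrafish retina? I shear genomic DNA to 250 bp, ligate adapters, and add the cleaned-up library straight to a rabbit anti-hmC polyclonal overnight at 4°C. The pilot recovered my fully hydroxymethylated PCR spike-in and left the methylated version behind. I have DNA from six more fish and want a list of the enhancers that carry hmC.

Make one change first: denature the library before adding antibody. Heat it at 95°C for 10 minutes, chill it on ice, and precipitate alongside an IgG control.

Your fragments are currently duplexes, in which each CpG's hmC faces C, 5-methylcytosine (mC) or another hmC. A polyclonal can bind hmC/mC and hmC/hmC yet barely bind hmC/C, even when you add plenty. Enhancers carrying mostly hmC/C could then drop off your list. Your spike-ins would look perfect regardless, because mC can help recognition from the opposite strand while being poorly bound itself.

Evidence for this is limited to one polyclonal on short probes, so check your lot before reusing the pilot. Make matched, labelled single-CpG duplexes with hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealed with excess unlabelled strand. Titrate antibody, run a cold native gel, and calculate shifted/(shifted + free). If hmC/mC shifts much better than hmC/C while mC/mC stays free, treat the pilot as probably incomplete.

Denaturing sacrifices information about strand partners, which your enhancer list does not need.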